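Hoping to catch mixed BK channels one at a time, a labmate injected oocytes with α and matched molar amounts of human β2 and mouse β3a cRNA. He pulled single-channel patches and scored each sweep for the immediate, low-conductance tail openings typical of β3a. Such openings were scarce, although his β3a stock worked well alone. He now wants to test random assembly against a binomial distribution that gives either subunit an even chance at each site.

Even odds are the wrong expectation, because β2 outcompetes β3a in oocytes by roughly fourfold or more. He could reject random assembly merely because little β3a was incorporated. Using the same stocks and one oocyte batch, he should keep β2:α near 1:1 and inject 4-, 8-, 12- and 24-fold excesses of β3a. Each assembly model should use the β2 probability p = s/(s + R), where R is that excess and one s is fitted across all mixes, preferably from macroscopic trypsin digestion curves. He can then record single channels near 1:8 for at least 40 sweeps each, where intermediate tail-opening frequencies indicate coassembly.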